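EDTA is added to a cell lysate to split ribosomes, so that we can ask which subunit a protein travels with. It works by taking away magnesium. Unfortunately, that also relaxes the ribosomal RNA and sheds some proteins, and so a perfectly good component can turn up far from its subunit.

Now take a kinase captured on beads with its substrate, to study what controls their parting. ATP alone parts them quickly, and the regulators appear dispensable, probably because capture has washed out the ADP that held things up. Both methods disturb more than we asked them to, and the least secure attachments go first.

Keep those in mind for this problem.

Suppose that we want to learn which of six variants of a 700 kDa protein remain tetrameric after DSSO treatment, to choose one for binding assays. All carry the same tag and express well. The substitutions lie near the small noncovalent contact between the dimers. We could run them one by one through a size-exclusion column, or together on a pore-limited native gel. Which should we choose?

The gel is quicker, but hours of electrophoresis may do to that contact what EDTA does to a ribosomal protein's foothold. We would then score assembled variants as broken, and perhaps drop the best one. Nothing can be restored here, as ADP can be to the kinase. As with the ribosome, we need independent evidence of where the intact particle is.

Choose the column. DSSO treatment can make a weakly associated complex dissociate on a native gel although it is assembled in solution. This rests on few examples, and weakening by lysine modification is only a proposed explanation. Run each treated variant against its own untreated protein, because shape affects elution. Use similar concentrations, physiological buffer, and a resin that resolves dimers, tetramers and octamers. If even the untreated protein dissociates there, use another solution measurement at the working concentration. Don't rank variants by covalent tetramer yield either, since a small contact may be rarely bridged. Keep those that elute as tetramers, like their controls.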